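More RNA recovered need not mean that the viral RNA is still there. A mutant of the immune sensor RIG-I that cannot release host RNA emerges from infected cells heavily loaded, yet its cargo barely stimulates reporter cells. Host RNA has probably taken the viral RNA's place.

Similarly, extra labelled antibody can weaken a test strip that uses the same antibody for capture, probably by covering the sites that capture needs. In both cases, something looks plentiful while one user of a shared resource goes short.

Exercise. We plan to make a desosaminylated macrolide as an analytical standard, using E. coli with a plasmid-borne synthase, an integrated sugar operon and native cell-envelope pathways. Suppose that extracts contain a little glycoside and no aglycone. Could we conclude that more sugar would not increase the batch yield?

Solution. An added pathway shares a precursor with resident ones, and whatever they consume is denied to it. Here, envelope synthesis drains TDP-4-keto-6-deoxy-D-glucose, which desosamine needs. You might expect leftover aglycone to reveal this, but, for unknown reasons, adding sugar genes can collapse polyketide output itself. Answering yes could forfeit a tenfold gain.

Complete glycosylation therefore does not establish sufficient sugar supply. Grow matched strains with and without the sugar genes, in triplicate. Divide moles of glycoside plus aglycone in the first by moles of aglycone in the second. If the ratio is far below one, inactivate rmlC, wecDE and vioAB, keep rmlA and rmlB, and compare absolute glycoside titres.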